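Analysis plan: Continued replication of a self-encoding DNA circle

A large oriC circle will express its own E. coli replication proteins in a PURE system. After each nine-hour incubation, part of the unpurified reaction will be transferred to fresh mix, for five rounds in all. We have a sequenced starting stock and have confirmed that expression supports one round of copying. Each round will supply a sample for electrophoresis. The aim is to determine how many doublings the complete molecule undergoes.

The primary condition will be a bulk series containing 8% (w/v) dextran 200,000 in the reaction and outer buffer throughout. A matched series will omit dextran. Plain transfer risks enriching faster-copying deletion circles, but protein sharing alone does not make their takeover certain. They are thought to originate from broken, religated DNA, so reducing their formation may make droplets unnecessary.

The main comparison will use rounds three to five, because the conditions may look alike earlier.

After intermediates have been allowed to finish, we will quantify only the full-length supercoiled band against standards on 0.5% agarose. Total DNA would wrongly credit deletion products. For each round, F equals supercoiled output divided by input and sets the next dilution. Cumulative doublings equal the sum of log2(F).

Success requires steady F and no accumulation of smaller bands. Final products will be sequenced, since origin mutations can spread without altering size.

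The protective mechanism is unproven, and gels can overlook rare deletions. Conclusions will cover only the rounds performed, and we will consider compartments if smaller species accumulate despite dextran.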